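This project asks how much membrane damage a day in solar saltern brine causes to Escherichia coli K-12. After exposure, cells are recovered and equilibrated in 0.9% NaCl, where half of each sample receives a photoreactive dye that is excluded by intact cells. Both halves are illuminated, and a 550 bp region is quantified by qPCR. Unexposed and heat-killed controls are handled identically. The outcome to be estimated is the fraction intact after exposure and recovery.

The conventional first choice is to calculate 2^−(ΔCt − live-control ΔCt), where ΔCt is the delay caused by the dye, and we will do exactly that.

This calculation overstates survival when staining takes place in molar salt, especially in Halobacterium, whose S-layer also appears to limit dye access. Such samples call for sucrose-supported salt reduction and EDTA spheroplasting alongside a long amplicon. Our cells meet the dye in 0.9% NaCl and have no S-layer, so no special preparation is planned. We will confirm efficient amplification and good separation of controls, then summarize intact fractions across replicates.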